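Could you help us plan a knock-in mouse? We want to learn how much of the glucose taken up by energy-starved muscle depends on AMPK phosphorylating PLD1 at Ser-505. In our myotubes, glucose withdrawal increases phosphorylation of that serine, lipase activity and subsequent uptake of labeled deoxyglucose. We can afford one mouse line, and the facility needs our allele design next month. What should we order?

Most people would order S505A, but that change reportedly eliminates basal lipase activity. Your mouse could then show the effects of losing PLD1 activity altogether, overstating the phosphate's contribution. Plan on S505Q, since glutamine blocks phosphorylation there while sparing resting function.

The evidence is slender, so check in fed myotubes first. Express both mutants and wild type equally, subtract empty-vector activity from each, and divide each mutant's value by wild type's. Order S505Q once its ratio proves close to one across replicates. For any new site, let this same comparison choose the residue.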